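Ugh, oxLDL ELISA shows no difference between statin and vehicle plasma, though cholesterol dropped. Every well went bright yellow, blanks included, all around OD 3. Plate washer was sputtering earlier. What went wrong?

The washer is the likeliest culprit. Poor washing leaves HRP conjugate in every well, which drives the TMB to saturation. With blanks at OD 3, the plate tells you nothing about statin versus vehicle, and subtracting the blank won't rescue it.

Before using more plasma, check these in order:

- Run the washer on a spare plate and watch for uneven filling or leftover liquid. Clear the pins, check the bottle and tubing for air leaks, and prime with fresh buffer.
- Put 100 µL of TMB in a clean, uncoated well for 15 minutes in the dark. It should stay colorless. If it turns blue, replace it, and use a new reservoir, since one that has held conjugate will cause exactly this.
- Recheck the conjugate and detection antibody dilutions, as these often come as 100-fold concentrates. If you coat your own plates, confirm that this one was blocked.

Then run two strips containing only blanks and a top standard, washing one by hand and one by machine. For hand washing, use five rounds of 300 µL with 30-second soaks, tapping firmly on clean paper towels. In a sandwich assay, blanks should read below about 0.1 to 0.2. If only the hand-washed strip is clean, it's the washer, and you can repeat the assay by hand. If both are high, use fresh conjugate and buffer, then ask the supplier for a replacement kit if that fails. In a competitive kit, the zero standard should be dark, so judge by whether the top standard is pale.

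For the repeat, use aliquots that haven't been thawed if you have them, since handling can oxidize LDL. Try a few dilutions of pooled plasma first, then run duplicates with both groups mixed across the plate. Report oxLDL both as a concentration and relative to LDL cholesterol or apoB, because it often falls simply with particle number. If this is mouse plasma, check that the kit is validated for it.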